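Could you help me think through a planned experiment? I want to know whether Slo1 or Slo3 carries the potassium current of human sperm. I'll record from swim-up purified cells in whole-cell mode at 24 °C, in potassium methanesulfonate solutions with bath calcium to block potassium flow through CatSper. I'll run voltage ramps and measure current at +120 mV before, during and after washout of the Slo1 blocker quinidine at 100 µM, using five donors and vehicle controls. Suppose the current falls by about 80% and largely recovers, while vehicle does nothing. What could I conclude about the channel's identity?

A large, reversible drop with a flat vehicle control would be a real drug effect, since rundown would not recover on washout. Your bath calcium also makes potassium flow through CatSper an unlikely source of most of the current.

To identify the channel, though, the drug has to treat the two candidates differently. Quinidine is a broad potassium channel blocker that inhibits Slo3 as well as Slo1, and 100 µM is enough to block Slo3 substantially. An 80% reduction is therefore compatible with either channel or a mixture. The remaining 20% cannot be assigned to the other channel, because it could simply be incomplete block or leak. Five donors would establish that the effect is reproducible, but the ambiguity would be the same in each.

You can keep the recording protocol and change the drugs. Iberiotoxin at about 100 nM and external TEA at about 1 mM strongly inhibit typical Slo1 channels while largely sparing Slo3. Some beta subunits make Slo1 resistant to iberiotoxin, so add paxilline at about 100 nM as a further test. Confirm that your solutions block expressed human Slo1 under the same conditions, and ideally record human Slo3 with its partner LRRC52 alongside. Strong block of the sperm current by these agents would favour Slo1. Resistance to them, with a profile matching expressed Slo3, would favour Slo3. Calcium activation alone would not settle it, because human Slo3 also responds to calcium.

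From the experiment as planned, you could conclude that most of the outward current at +120 mV is reversibly inhibited by quinidine, but you could not say whether Slo1 or Slo3 carries it.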